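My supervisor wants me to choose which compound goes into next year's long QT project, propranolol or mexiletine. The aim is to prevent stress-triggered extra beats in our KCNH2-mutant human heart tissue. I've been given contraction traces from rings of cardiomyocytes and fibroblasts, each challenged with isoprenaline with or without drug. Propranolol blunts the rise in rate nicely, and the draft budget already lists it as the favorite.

I first need to fuse variant-carrying sympathetic organoids to these rings and test protection against nerve activation. KCNH2 variants can make the neurons themselves overactive. Isoprenaline bypasses them and can make beating steadier, so our traces mainly show a beta-blocker opposing a beta-agonist. With nerves firing, propranolol may slow the tissue yet leave it irregular.

After six weeks of coculture, I'll record baseline, add 100 nM atropine against cholinergic effects, and stimulate with 30 µM nicotine. My score will be the change in interbeat interval standard deviation over the first 30 seconds, checked against visible extra beats. All-control tissues will verify coupling, and control muscle with mutant neurons will isolate the nerves' contribution.

Then I'll compare 1 µM propranolol pretreatment with 50 µM mexiletine followed by repeat nicotine. A repeat without mexiletine is needed because desensitization could look like rescue.

The choice stays open until then. Evidence across variants is thin, and mexiletine acts on both cell types at this dose, which exceeds clinical levels. Success would justify only further laboratory work.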